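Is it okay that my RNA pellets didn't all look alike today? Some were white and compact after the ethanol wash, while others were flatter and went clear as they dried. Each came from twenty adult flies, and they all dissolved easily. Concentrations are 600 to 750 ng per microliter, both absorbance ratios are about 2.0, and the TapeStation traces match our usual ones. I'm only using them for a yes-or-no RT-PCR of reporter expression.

Yes, that's fine. RNA pellets often turn from white to clear as they dry, and small differences in residual liquid, salt and how they settle against the tube change their appearance. Yours dissolved easily and have consistent yields, good ratios and normal traces, so go ahead with the RT-PCR.

1. Treat with DNase if you haven't already, since genomic reporter DNA can give a false positive.
2. Reverse transcribe about 1 microgram per 20 microliter reaction, which is roughly 1.5 microliters of each prep.
3. Use 1 microliter of cDNA for about 30 cycles, alongside no-RT and water controls. Include a housekeeping gene such as RpL32 so you can trust a negative reporter result.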